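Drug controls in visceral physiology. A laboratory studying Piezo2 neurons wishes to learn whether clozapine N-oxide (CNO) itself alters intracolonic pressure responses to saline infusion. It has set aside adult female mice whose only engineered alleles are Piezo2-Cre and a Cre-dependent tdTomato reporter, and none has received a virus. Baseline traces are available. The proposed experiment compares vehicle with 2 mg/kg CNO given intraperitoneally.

The standard design is appropriate. CNO endangers females when hM3Dq is expressed throughout the Piezo2 lineage. In those animals, reduced or intrathecal doses still impair breathing, and the receptor must instead be targeted to colonic afferents. These mice express only a fluorescent marker under Cre control, leaving no designer receptor to activate.

Give vehicle and the full CNO dose on separate days in counterbalanced order, with routine monitoring. Record at the same interval after each injection, and report the mean within-mouse difference with its confidence interval. Lowering the dose would only weaken the control.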